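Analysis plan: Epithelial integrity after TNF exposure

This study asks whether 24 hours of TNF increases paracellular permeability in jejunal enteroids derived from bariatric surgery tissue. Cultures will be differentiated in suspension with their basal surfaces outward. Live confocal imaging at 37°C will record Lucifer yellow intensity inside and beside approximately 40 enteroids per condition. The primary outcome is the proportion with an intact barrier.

Integrity will be scored by retention, because healthy lumens can accumulate this dye, probably through apical BCRP, making brightness misleading. After preloading to plateau (100 µM, initially 30 minutes), we will follow the lumen-to-bath ratio R in calcium-containing medium and calculate R(90 minutes)/R(0). Intact enteroids must load, exceed a retention cutoff separating untreated from EDTA controls, and dim after 30 minutes of excess EDTA. Failure to load will be reported as indeterminate. Because findings elsewhere are mixed, the analyst must first verify accumulation and release in each donor line.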